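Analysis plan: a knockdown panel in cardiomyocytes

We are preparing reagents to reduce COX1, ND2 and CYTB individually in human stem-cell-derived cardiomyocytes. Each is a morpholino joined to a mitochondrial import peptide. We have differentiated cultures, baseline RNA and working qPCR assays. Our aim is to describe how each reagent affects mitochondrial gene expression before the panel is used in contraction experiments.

The usual approach expects constant target RNA, because morpholinos do not cut it, and flags any decrease as toxic or off-target. That rule could discard a working COX1 reagent, which can cause a prompt, marked loss of its own message in cultured human cells. Requiring a decrease would also be wrong, since other messages may persist while silenced. Each target will therefore be assessed separately.

First, we will direct each conjugate at approximately the first 40 nucleotides and optimize its dose, beginning near 2 µM with endosomal delivery reagent.

Second, labeling of newly made proteins under emetine will decide whether silencing succeeded. We anticipate reduced COX1 synthesis by three hours, although immunoblots will lag by days.

Third, we will harvest at 3, 12, 24, 48 and 72 hours. Abundance will be expressed as 2^(−ΔΔCt), with ΔΔCt = (target Ct − reference Ct) in treated cells minus the same difference in controls. We will call a loss selective if it appears within 48 hours against both a nuclear gene and several untargeted mitochondrial transcripts, without a change in mitochondrial DNA. A slight general decline may follow by 72 hours.

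Fourth, each target will have a control morpholino binding roughly 200 nucleotides downstream, checked for normal translation. This tests occupancy of the RNA, which scrambled controls cannot do. For COX1, we expect no depletion.

Fifth, synthesis and RNA will be measured after thiamphenicol, both alone and combined with each blocker. Drug-induced loss with an inert internal control would implicate translation. Its absence would not invalidate the blocker, because labs obtain conflicting responses to such drugs for unknown reasons.

Finally, ribosome association, if assayed, will use early samples and be reported as bound fold change divided by input fold change.

Our expectation derives from one cell line and needs checking in intact cardiomyocytes, since isolated mitochondria do not show the loss. Degradation will remain a hypothesis without half-life data.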